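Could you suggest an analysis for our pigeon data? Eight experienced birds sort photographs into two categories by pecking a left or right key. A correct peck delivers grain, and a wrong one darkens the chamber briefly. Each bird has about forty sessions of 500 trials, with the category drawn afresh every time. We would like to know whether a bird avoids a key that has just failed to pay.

Begin by inferring when each bird was attending. A pigeon that temporarily pecks one key regardless of the photograph piles up repeated errors, which can make genuine avoidance look like persistence overall. The clues are positive error weights that barely shrink with lag and more repetition after longer error runs.

Fit a GLM-HMM, which gives each hidden state its own stimulus slope and key bias. Estimate history effects where the stimulus-sensitive state's probability exceeds 0.8, without renumbering trials. Because this selection can manufacture avoidance, test it on simulated birds that change state but ignore outcomes.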